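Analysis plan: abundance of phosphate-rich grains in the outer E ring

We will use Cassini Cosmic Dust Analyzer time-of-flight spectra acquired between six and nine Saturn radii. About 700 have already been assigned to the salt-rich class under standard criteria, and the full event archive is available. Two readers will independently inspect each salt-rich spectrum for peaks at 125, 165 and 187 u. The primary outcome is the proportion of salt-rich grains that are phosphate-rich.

We will separate impact-triggered from ion-triggered spectra before calculating any proportion, using metadata or the presence of the earliest lines. Ion triggering usually removes Na⁺. Phosphate grains can then miss the salt-rich class, whereas cluster peaks keep chloride and carbonate grains in it. Pooling the modes could understate phosphate almost threefold.

We will tabulate subtype by mode and calculate f, the class's impact-triggered share. The chance probability is f^k if all k phosphate spectra are impact-triggered, and the binomial tail otherwise.

Given a strong association, the primary estimate will be k/N, with both the phosphate count k and the salt-rich count N limited to impact-triggered spectra. It will carry an exact binomial interval. Subtype ratios will use the same subset. Conclusions will be retested against the pooled fraction as a low estimate.

Because the mechanism has little direct support, we will reclassify impact-triggered spectra cropped just after Na⁺ and search ion-triggered spectra outside the class for phosphate. We will state that the estimate runs high if phosphate grains preferentially trigger on impact.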